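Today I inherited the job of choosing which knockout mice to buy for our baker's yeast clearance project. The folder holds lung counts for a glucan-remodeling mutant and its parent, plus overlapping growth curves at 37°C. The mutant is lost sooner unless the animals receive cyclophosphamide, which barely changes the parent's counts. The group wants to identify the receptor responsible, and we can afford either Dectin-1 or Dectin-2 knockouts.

Before choosing a receptor, I need evidence that immunity is involved. Mice run near 38°C nightly, and cyclophosphamide can cool them about a degree, so heat sensitivity could produce this whole pattern. I will compare mutant-to-parent growth rates and spot plates at 36, 37, 38 and 39°C, and record day and night core temperatures with and without drug. If the mutant falters at untreated temperatures, I will warm treated mice to match controls. Should rescue vanish, neither knockout is likely to explain it. The order can wait.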